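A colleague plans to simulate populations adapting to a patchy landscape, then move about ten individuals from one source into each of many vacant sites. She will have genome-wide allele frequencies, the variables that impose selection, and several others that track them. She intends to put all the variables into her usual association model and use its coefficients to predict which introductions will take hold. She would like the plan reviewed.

Fit one latent factor mixed model per variable instead. In patchy simulations, estimating drivers and correlated proxies together can sacrifice about a third of the explained variation in establishment, and can predict worse than simple environmental distance. Collect the separate coefficients as columns of B, with one row for each of L SNPs. Score each site by its genomic offset, dᵀBᵀBd/L, where d is its environmental difference from the source, scaled as in fitting. The gain isn't established with real data or missing drivers. Her simulation includes the drivers, so she should switch and favor low scores.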